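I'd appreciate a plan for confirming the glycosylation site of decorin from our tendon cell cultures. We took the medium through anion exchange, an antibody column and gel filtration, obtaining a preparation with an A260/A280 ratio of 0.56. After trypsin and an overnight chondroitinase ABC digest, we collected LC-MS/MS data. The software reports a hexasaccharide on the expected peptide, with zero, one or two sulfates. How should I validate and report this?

A hasty report would count all three sulfation states as separate natural forms, although sulfate is easily lost in the ion source. That needs checking, but the hexasaccharide search itself is appropriate.

Longer remnants become a concern when nucleic acids accompany proteoglycans through anion exchange and inhibit the lyase. Those samples need nuclease treatment or a search extended to octasaccharides and beyond. Your absorbance ratio of 0.56 is that of clean protein, and an appreciable amount of DNA or RNA would have raised it. You can proceed normally without another digestion.

1. Retain serine additions of 993.2809, 1073.2377 and 1153.1945 Da, and verify the precursor masses and isotope patterns.
2. Inspect the fragment spectra for peptide backbone ions and the expected linkage sugar fragments.
3. Overlay the three extracted ion chromatograms. A less sulfated signal that exactly tracks a more sulfated one may be an in-source product.
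4. Report the peptide as carrying the linkage hexasaccharide, list the supported sulfation states, and name the serine if the fragments localize it.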